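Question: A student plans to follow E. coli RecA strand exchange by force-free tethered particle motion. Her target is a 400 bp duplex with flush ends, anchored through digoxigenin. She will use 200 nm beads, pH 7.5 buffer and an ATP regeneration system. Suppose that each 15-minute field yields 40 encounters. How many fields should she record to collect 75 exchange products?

Model answer: The calculation needs a success rate per encounter, and that depends on what the arriving strand meets. Here it meets a short, surface-bound molecule with no unpaired bases. In this kind of assay, meetings with such molecules seldom become lasting joints, probably because invasion is hard to begin and perhaps because twist is hard to relieve.

Her flush-ended duplex will give almost no exchange at pH 7.5. Any schedule based on an ordinary efficiency would leave her far short, and extra fields would largely add background.

She should first change the target, because single-stranded tails bring stable tethering up to roughly 10–20% of encounters. The anchored strand should be fully complementary to the invader, with a shorter outgoing strand covering its middle and leaving 35–40 nucleotides free at both ends. The hybrid should be gel-purified.

Only about 65% of stable tethers move like a full-duplex standard and count as products. Taking an efficiency of 0.15, she needs 75 / (40 × 0.15 × 0.65), or about 20 fields, to be revised after a pilot. If flush ends are essential, she should use pH 6.5, where about 5% of encounters succeed, and allow about 60 fields.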